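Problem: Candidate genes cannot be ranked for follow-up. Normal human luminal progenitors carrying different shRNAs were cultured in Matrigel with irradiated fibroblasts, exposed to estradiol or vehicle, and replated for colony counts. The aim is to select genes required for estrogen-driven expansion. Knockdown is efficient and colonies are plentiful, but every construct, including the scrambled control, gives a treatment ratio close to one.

**Likely cause.** Fibroblasts can almost double progenitor frequency without added hormone. Little estradiol response remains for a knockdown to remove, so ranking these ratios mostly ranks noise.

**Remedy.** Restore the scrambled control's response first.

1. Measure input frequency, then seed 50,000 progenitors without feeders on 50 µL of phenol red-free, growth factor-reduced Matrigel.
2. Establish them for seven days with 100 µg/mL pituitary extract.
3. Withdraw the extract and give seven days of vehicle or 10 nM estradiol, each with and without 500 nM fulvestrant.
4. Replate on feeders and divide colonies by epithelial cells plated.
5. Rank constructs by how much they reduce the control's estradiol-to-vehicle ratio.

**Verification.** Support for this fix is limited and varies between labs, so pilot it with your transduced cells. Look for vehicle frequency near input and a rough doubling that fulvestrant blocks. Read PGR, GREB1, H19 and ESR1 together after 24 hours, and consider repeating on treatment day seven. Estradiol generally induces PGR, but static PGR and TFF1 are insufficient grounds for discarding cultures.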